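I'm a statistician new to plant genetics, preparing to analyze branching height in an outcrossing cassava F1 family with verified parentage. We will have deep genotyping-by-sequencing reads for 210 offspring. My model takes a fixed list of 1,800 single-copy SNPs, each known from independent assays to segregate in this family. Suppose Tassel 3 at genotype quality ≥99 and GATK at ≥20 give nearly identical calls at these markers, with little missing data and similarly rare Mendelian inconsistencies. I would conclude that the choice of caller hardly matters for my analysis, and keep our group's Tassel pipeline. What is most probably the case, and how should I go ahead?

The caller can affect the branching height analysis only through the data it passes to the model. Here those data are genotypes at a fixed set of 1,800 markers, so the question is whether the apparent agreement could conceal materially different inputs.

The quality thresholds look very different, but genotype quality scores are calculated differently by different programs and need not share a calibration. A cutoff of 99 in one is not necessarily more reliable than 20 in the other. The resulting calls are the relevant comparison. Agreement could be flattering if either filter discarded most difficult genotypes, particularly heterozygotes, but little is missing. Callers can also discover very different sets of variants, which would matter if discovery were part of this analysis. The fixed list removes that concern.

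Both programs could still make the same mistakes. Cassava is highly heterozygous and has duplicated sequence, so undercalled heterozygotes and collapsed paralogs are natural candidates. Deep coverage makes chance failure to sample an allele uncommon, while single-copy markers with independently established segregation largely exclude paralog artifacts. A restriction site polymorphism can hide an allele at any depth, and Mendelian checks do not catch every such error. However, widespread dropout would probably produce more inconsistencies in a family with verified parents. Any remaining dropout is in the reads themselves, so changing callers would not repair it.

The two pipelines thus supply almost the same genotype matrix for the same 210 offspring, and should yield almost the same estimates, apart from small movements in borderline results. Most probably, the choice of caller really does hardly matter for these markers in this family. Keeping the Tassel pipeline at the stated threshold and fitting the model as planned is the sensible course.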